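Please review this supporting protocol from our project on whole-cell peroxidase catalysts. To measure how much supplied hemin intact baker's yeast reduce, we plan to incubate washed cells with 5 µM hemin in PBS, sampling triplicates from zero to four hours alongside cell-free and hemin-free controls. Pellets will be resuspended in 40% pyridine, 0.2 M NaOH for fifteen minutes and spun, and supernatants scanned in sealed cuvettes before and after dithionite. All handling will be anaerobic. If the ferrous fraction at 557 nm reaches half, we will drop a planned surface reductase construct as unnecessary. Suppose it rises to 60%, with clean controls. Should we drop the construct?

Your decision requires that the ferrous heme in the cuvette was already ferrous while the cells were intact. Anaerobic handling and sealed cuvettes make reoxidation unlikely. The hemin-free control accounts for the yeast's own cytochromes, and the cell-free control shows that the buffer and extraction reagents do not reduce hemin by themselves.

However, 40% pyridine with 0.2 M NaOH also breaks down the cells' membranes, releasing glutathione, NADH and other reductants and exposing protein thiols. Alkali converts thiols to more reactive thiolates, while pyridine coordinates the iron and stabilizes its ferrous state, making it easier to reduce. Ferric hemin that was merely adsorbed to the wall thus spends fifteen minutes with cellular reductants, with no oxygen to reverse the reaction. Intracellular glutathione is millimolar, so even a few microliters of packed cells can rival or exceed the five nanomoles of hemin in a milliliter of your incubation.

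Neither control detects this, because one lacks the cell contents and the other lacks the added hemin. A rise from time zero does not settle it either, since the amount and location of bound hemin, and the cells' reductant pool, can all change over four hours. Dithionite supplies the fully reduced reference but cannot tell you when reduction occurred. Moreover, 60% of the heme in the pellet equals 60% of the supplied hemin only if essentially all of it was recovered there.

You should keep the construct for now, because extraction could plausibly generate much or all of this signal. Test that by adding ferric hemin along with the alkaline pyridine to matched pellets incubated without hemin. Base the eventual decision on a measurement that avoids lysis, such as trapping ferrous heme with carbon monoxide in intact anaerobic suspensions, corrected for hemin-free cells and expressed against the total supplied.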